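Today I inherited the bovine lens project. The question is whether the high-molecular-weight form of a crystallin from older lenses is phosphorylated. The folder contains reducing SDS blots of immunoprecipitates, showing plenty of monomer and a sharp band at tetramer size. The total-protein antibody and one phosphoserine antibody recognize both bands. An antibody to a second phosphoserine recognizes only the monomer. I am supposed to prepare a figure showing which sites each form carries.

My first impulse is to label the second site as monomer-specific. But a tetramer that withstands SDS could bury that epitope on the membrane while leaving the first site exposed. One working phosphoantibody cannot vouch for another. I need to turn the tetramer into monomers and ask again.

The existing monomer is abundant and already positive, so it would swamp anything released. I will first isolate the tetramer by cutting out and eluting its band, keeping some intact for comparison.

The rest gets a long incubation in 2× SDS loading buffer, with 4% SDS and 200 mM DTT. I'll sample at 5, 15, 30 and 60 minutes at 95°C, though those times are only guesses. If it clumps or degrades, I'll lower the temperature and wait longer. I want the mildest treatment where the tetramer nearly vanishes and monomer accumulates.

Then I'll probe intact and dissociated material together, using the original monomer as a positive control. Signal appearing in released subunits would support masking. Nobody knows how common that is, so the figure waits for this blot.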